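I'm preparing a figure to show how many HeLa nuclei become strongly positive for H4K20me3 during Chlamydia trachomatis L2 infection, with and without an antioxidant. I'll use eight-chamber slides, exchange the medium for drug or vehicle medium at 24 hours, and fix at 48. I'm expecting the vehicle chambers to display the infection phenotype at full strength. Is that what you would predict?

Leave some infected and uninfected chambers completely alone, and use those to show the phenotype at full strength. I predict weaker hypermethylation in your vehicle chambers, because the 24-hour exchange partly suppresses it even without a drug. With every chamber exchanged, you would have no way to recognize the shortfall.

Give another infected group fresh medium only, then score all the chambers with one threshold. Untouched infected chambers should have strongly positive nuclei in excess of the uninfected background, although only in a portion of the infected cells. Expect less signal in the medium-only group. The drop between these two infected groups is the cost of the exchange.

If enough staining survives, test the antioxidant as planned. If it is too sparse, see whether vehicle added to the existing medium matches the untouched chambers. A match makes that route the first to try for the antioxidant, whereas another drop calls for a look at solvent or handling. Build the figure with the untouched pair in one panel and identically handled drug and vehicle chambers in another.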